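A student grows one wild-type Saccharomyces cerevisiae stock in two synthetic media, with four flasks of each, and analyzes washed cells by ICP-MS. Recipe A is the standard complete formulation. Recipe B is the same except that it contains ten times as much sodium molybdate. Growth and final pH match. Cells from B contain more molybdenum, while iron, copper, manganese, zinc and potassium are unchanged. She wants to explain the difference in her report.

**When would this profile suggest iron trouble?**

It would if Mo rose at equal molybdate supply. Limited evidence shows that defective iron uptake, including poor copper delivery, can raise Mo alone, although Fe or Cu sometimes falls. Mitochondrial dysfunction is the main alternative.

**Does that apply here?**

No. The strain and its iron and copper supplies are identical, and B simply provides more molybdate.

**How should she proceed?**

She should normalize Mo to biomass, report the B-to-A ratio with a confidence interval, and attribute the increase to greater exposure. Iron follow-up is unnecessary.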